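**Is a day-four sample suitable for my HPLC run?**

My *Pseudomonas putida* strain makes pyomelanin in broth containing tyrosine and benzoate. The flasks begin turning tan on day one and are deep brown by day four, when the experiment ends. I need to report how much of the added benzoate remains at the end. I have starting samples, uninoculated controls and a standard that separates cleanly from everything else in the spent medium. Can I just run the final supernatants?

Most people would filter the final supernatant and compare it with standards, and that is right here. Late sampling causes trouble when you are looking for homogentisate, the pigment's precursor, which can largely vanish while the broth is still darkening. That analysis needs a sample at first colour. You are measuring benzoate, which does not spontaneously oxidize into pigment, and you want its final concentration. Remove the cells on day four, run your usual calibration, and compare the result with your starting samples and uninoculated controls.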